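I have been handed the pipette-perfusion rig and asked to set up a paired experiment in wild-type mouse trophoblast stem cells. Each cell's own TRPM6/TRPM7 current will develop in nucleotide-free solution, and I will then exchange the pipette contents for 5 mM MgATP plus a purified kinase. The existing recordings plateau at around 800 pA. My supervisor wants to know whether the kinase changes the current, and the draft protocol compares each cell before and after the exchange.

The current I record reflects whatever has diffused from the pipette into the cell, so this exchange delivers two things that could act on it, the kinase and the MgATP.

It is tempting to ignore the MgATP, because overexpressed TRPM6/TRPM7 is reported to be insensitive to it. But these are native channels, where TRPM6 merely moves the IC50 from about 1.5 to 3.2 mM. Using I = I0 / (1 + ([MgATP]/3.2)^1.8), with concentration in mM, I expect 800 pA to fall to about 250 pA with no kinase at all. The draft would credit the enzyme with roughly 70% inhibition, and pairing offers no protection against that.

First, I will put the same MgATP in both solutions, so that only the kinase changes. Control cells will receive inactive enzyme to account for drift and the exchange itself.

Second, I will lower the concentration. At 2 mM I predict about 560 pA, and at 1 mM about 710 pA. I will try 2 mM with a positive control for phosphorylation, since the inhibition curve says nothing about what the enzyme needs. If the question becomes whether the kinase relieves inhibition, I will move to about 3 mM.

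Third, I will match calculated free Mg2+ throughout. It is an inhibitor in its own right, although matching it will not rescue the current lost to MgATP.

Fourth, my numbers come from a fitted curve and may not hold at our free Mg2+. I will interleave pilot cells at 0 and 2 mM and measure at +80 mV after full development, around 400 seconds. A ratio well away from 0.7 means titrating and fitting my own curve. I will also check outward rectification and suppression by high internal Mg2+.

Last, I will calculate cell numbers from the amplitude and the variance of paired changes in the final solution. The old, larger currents would make leak and noise look too harmless.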